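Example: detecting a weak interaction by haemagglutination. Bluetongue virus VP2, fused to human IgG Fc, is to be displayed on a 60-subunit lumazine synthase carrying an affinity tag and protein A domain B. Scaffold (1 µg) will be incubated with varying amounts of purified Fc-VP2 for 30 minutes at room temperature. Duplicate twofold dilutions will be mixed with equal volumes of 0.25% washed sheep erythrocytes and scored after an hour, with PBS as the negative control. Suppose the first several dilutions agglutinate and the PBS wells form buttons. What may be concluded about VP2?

Buttons in PBS show that the cells do not agglutinate spontaneously, but cannot identify which part of the particle bridges them. A wrong attribution would therefore most plausibly arise from the scaffold, whose sixty subunits could amplify a weak attraction of its own.

That requires something on the erythrocytes for it to bind. Lumazine synthase is not a recognised lectin, and common affinity tags are unlikely to bridge cells in saline. Protein A binds immunoglobulin, but washing removes plasma antibodies, normal erythrocytes carry little bound IgG, and sheep IgG is a relatively poor ligand. Fc-VP2 also occupies those sites. Human Fc is similarly unlikely to bind sheep erythrocytes. By contrast, VP2 is the established bluetongue haemagglutinin, recognising sialylated glycans, and multivalent display should strengthen exactly this interaction. Scaffold-driven agglutination persisting through several dilutions is thus much less likely, and a titre rising with Fc-VP2 loading at fixed scaffold would further count against it.

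The reasonable conclusion is that displayed VP2 binds sheep erythrocytes and mediates haemagglutination, with the titre given by the last positive dilution. Scaffold loaded with an irrelevant Fc protein would formally confirm the attribution and should form buttons. The result alone does not measure affinity, identify the receptor or show that multivalent display is required.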